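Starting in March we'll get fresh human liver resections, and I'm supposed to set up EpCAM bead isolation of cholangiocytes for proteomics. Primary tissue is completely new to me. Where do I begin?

Begin with the surgeons and pathologist, arranging ethics approval, consent, biosafety clearance and fresh, unfixed tissue away from the tumour. Check your hepatitis B immunity, then plan two or three practice preps.

- Collect 5 to 10 g in cold preservation solution and process within hours.
- Mince and digest in 1 to 2 mg/ml collagenase with 0.1 mg/ml DNase I for 30 to 60 minutes at 37°C. Redigest the white fragments, which contain the ducts.
- Filter at 70 µm, remove hepatocytes at 50 g, and pellet the supernatant at 300 g.
- Select over two columns and check KRT19 staining, aiming for 90% purity. Use FACS if it stays low.
- Wash three times in protein-free PBS, since albumin swamps the spectra, and snap-freeze. SP3 preparation suits small yields.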